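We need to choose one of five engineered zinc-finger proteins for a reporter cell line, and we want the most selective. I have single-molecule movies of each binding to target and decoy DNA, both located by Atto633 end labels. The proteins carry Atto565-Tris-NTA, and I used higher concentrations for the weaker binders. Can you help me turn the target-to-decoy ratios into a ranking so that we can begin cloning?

A quick ranking could reject your most selective protein. Atto565-Tris-NTA has been reported to stick to Atto633, which would add false hits on both DNAs that off-target subtraction cannot remove. You would observe p + (1 − p)a, where p is true binding and a is the independent artifact fraction. That pushes ratios toward one, perhaps unevenly, since your label concentrations differ.

The report is qualitative, so measure the effect before you clone.

1. Remake both templates with a unique NdeI site about six bases from the dye primer's 5′ end, clear of the binding site. Bleaching is no substitute, because it leaves remnants attached.
2. Map the templates and fiducial beads at low power, then digest with the lasers off and the stage fixed.
3. Wash, correct drift, and discard positions that remain fluorescent. Confirm tethering by staining a spare chamber.
4. Add each protein at a common concentration and score the saved positions.
5. Compare cut and uncut decoy using labeled protein and free label.

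Rank the candidates from the dye-free measurements. If cut and uncut DNA behave alike, later screens can omit digestion.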